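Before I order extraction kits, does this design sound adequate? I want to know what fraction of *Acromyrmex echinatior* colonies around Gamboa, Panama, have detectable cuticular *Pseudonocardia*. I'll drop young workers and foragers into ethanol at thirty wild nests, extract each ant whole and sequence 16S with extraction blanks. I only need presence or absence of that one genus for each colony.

Yes, it suits your question. Whole-ant extracts mislead when the species can carry *Pseudonocardia* in its gut, as Panamanian lower attines and *Mycetomoellerius zeteki* do. A positive could then come from inside the animal. Panamanian leaf-cutters, including your *Acromyrmex*, lack gut *Pseudonocardia*, and *Acromyrmex* carries it abundantly on the chest plates. Dissection would add labor without resolving any ambiguity for this genus.

The other usual concern is captivity, during which ants can carry surface bacteria not found in the wild. Your workers go into ethanol at the nest, so that concern doesn't arise either.

Keep both age groups, label every tube by colony, and take the blanks through extraction and sequencing with the ants. Call a colony positive when at least one worker gives a *Pseudonocardia* signal clearly above the blanks, then divide positive colonies by those successfully screened. Test the same number of workers per nest so that effort is comparable. Order the kits and extract the ants whole.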